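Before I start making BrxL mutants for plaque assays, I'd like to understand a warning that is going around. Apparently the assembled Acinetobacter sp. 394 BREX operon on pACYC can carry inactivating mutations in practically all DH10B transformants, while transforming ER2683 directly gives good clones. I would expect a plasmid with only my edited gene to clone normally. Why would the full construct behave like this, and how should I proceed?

The telling detail is that your final assembly reconstitutes a complete defence system, so the recipient has to live with its activity. If that activity harms DH10B, cells with defective copies would be favoured and could account for nearly all the colonies. That is one possible explanation. The difference between strains is bench experience and not a matched comparison, so the quality of the fragments or the assembly could also be responsible, although the host is the best bet.

You can proceed without settling the cause. Verify your edit in the single-gene plasmid, assemble the full operon, and deliver the reaction straight into ER2683, where the active system is maintained. Have several clones sequenced end to end, because an unseen lesion far from the edit can make an innocent mutation appear to destroy defence.

Should broken clones persist, divide one assembly, and separately a verified wild-type plasmid, between both strains and sequence several plasmids from each. Damage in just one strain implicates that host, while damage only in the assembly, in both strains, implicates the fragments or your mutation. For now, build and store your mutants in ER2683.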